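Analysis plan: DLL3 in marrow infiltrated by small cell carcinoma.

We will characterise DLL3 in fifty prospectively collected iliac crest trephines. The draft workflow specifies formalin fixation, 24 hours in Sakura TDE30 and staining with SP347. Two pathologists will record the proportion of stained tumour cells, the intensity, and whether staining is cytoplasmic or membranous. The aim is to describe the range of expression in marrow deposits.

Processing will be amended, because the draft could distort both intensity and pattern. A day in TDE30 weakens genuine DLL3 staining in formalin-fixed cell blocks. False membranous staining can also appear, although this is an unquantified finding confined to A549 cells. Whether trephines share either effect remains open.

Trephines will instead receive Kristensen solution (equal volumes of 8 N formic acid and 1 N sodium formate), which produces no detectable loss in cell blocks over 24–48 hours.

Before enrolment, known negative and low-positive tissues will be fixed in formalin for 24 hours and divided. One half of each will remain undecalcified, while its partner undergoes our longest permitted decalcification. Both will be stained with SP347 and a negative reagent control, then compared for pattern and intensity. Gain in the negative tissue will indicate false positives, with detection background suspected if the reagent control matches. Loss in the low-positive tissue will invalidate weak and negative readings.

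If neither control changes, trephines will be scored normally. If either does, membranous-only, weak and negative results will be withheld and better-preserved tumour requested.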